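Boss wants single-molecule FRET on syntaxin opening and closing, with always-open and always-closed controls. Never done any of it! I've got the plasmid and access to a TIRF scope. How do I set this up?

I'd start with soluble syntaxin, labeled on the Habc domain and SNARE motif and tethered to a PEG-coated slide. Closed should give high FRET and open lower FRET. Assuming syntaxin-1A, use the LE mutant (L165A/E166A) as your open control and add about 1 µM Munc18-1 to wild type for closed. LE only favors opening, so assemble syntaxin with SNAP-25 and synaptobrevin for a firmer open reference.

- Check your plasmid first. You want the cytoplasmic region, roughly residues 1 to 262, with a purification tag, a C-terminal AviTag for biotinylation and native cysteines removed. Copy a validated cysteine pair from the syntaxin smFRET literature.
- Express in E. coli, biotinylate with BirA and purify through SEC. Remove reducing agent, then label overnight at 4 °C and pH 7 to 7.4 with a five- to tenfold excess of mixed Cy3 and Cy5 maleimides. Remove free dye.
- Use PEG slides with a few percent biotin-PEG. Add 0.2 mg/mL NeutrAvidin, wash, then add 50 to 100 pM protein. A channel without NeutrAvidin should be nearly empty.
- Confirm that the scope has 532 and 640 nm lasers and split emission, and register the channels with beads. Image at 30 to 100 ms per frame with 2 mM Trolox and a PCA/PCD oxygen scavenger. Keep Munc18 in the buffer for the closed control.
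- Analyze a few hundred molecules per condition, keeping those with one donor, one acceptor and single-step bleaching. Correct for background, leakage and detection efficiency.

Syntaxin can switch on roughly millisecond timescales, so your camera may show one averaged peak instead of hopping. If your boss wants rates, you may need confocal FRET with correlation analysis.

Practice on a doubly labeled, biotinylated DNA duplex while you clone, and check that your two controls differ in a fluorometer before booking the scope. Allow two to three months.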